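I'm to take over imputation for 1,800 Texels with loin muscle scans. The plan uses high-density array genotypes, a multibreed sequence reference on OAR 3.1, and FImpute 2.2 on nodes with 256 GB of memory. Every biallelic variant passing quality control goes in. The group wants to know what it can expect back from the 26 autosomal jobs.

Our quality control judges sites singly. Nothing asks whether a given stretch has enough known positions to support all its unknown ones. When I fill gaps from landmarks, I should expect trouble wherever the landmarks are far apart and the ground between them is unusually complicated.

For us, that is wherever array markers run thin and sequence variants pile up, probably through duplication, misassembly or real hyperdiversity. So promising 26 uniformly good files would be optimistic. I expect mostly accurate output with bad patches, and possibly no chromosome 10 at all. I couldn't have deduced that last part: FImpute can simply abort over the block at 70–74 Mb, though the evidence is limited.

Before building inputs, I'll count markers and variants in each megabase and flag marker-poor, variant-rich windows against their chromosome's median. I'll take the chromosome 10 block out of both genotype files and the map, then renumber the indices. If anything else aborts, its worst flagged block goes before I blame memory. Other flagged windows stay in, and I'll hand them over marked as doubtful, with the excluded intervals marked as untested.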